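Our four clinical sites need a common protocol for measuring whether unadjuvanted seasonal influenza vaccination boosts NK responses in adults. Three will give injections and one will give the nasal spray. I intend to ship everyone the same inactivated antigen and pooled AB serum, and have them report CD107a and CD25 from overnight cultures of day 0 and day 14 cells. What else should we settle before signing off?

Change the endpoints first. Your shared serum supports both antigen-induced markers before anyone is vaccinated, and they hardly shift afterward, so every site could miss an effect.

Keep that lot for assessing cells, but report IFN-γ, grouped by cytomegalovirus status. Assess antibodies through CD107a, testing each participant's day 0 and day 14 plasma on their day 0 cells. Analyze spray recipients separately, expecting no rise from their plasma.

Findings vary among labs, so have every site try both assays on several donors, with an IgG-depleted control, before you sign.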